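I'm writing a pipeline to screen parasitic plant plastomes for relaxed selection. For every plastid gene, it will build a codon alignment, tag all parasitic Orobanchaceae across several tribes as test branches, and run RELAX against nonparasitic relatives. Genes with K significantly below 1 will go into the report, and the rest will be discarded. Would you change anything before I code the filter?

That filter could discard a gene that is significantly relaxed in one tribe. RELAX fits one K to everything you tag, so intensification elsewhere can hide the relaxation and even put K above 1. Add a loop over predefined, well-supported parasite subclades. Test each against the same nonparasitic reference, leaving the other parasites unclassified, and correct across genes and subclades. Output the combined result when directions agree, and separate results in its place when significant shifts conflict. Put this loop ahead of the filter, and send every gene through it.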